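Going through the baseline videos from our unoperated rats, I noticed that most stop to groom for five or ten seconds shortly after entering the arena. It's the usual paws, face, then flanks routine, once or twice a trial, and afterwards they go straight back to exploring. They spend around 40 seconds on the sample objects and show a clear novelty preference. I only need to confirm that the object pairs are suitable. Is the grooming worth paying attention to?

No, that sounds like normal grooming. Rats commonly groom briefly after being handled or entering an arena, and an orderly sequence from paws to face to flanks, followed by a return to exploring, is what you'd expect. With 40 seconds of sample exploration and a clear novelty preference, it isn't interfering. Just leave it out of the exploration time, even when it happens beside an object.

To confirm the pairs, check three things in the videos you already have:

1. The different objects attract roughly equal exploration when each is first encountered as the sample.
2. The novelty preference holds whichever object is novel and whichever side it is on.
3. Neither object invites much more climbing or chewing than its partner.

If those hold, go ahead with the pairs, keeping object identity and side counterbalanced.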